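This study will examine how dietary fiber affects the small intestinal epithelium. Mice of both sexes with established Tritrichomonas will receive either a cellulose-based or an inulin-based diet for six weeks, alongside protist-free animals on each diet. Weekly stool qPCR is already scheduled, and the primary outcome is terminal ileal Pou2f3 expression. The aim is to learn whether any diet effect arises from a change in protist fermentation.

The primary explanatory variable will be Tritrichomonas rDNA copies per gram of cecal contents. We will extract about 150 mg from each animal at necropsy and quantify it against purified amplicon standards. Stool results will serve only to confirm colonization and flag large losses, because shedding can look stable while the cecum holds fewer protists.

Among colonized mice, we will fit Pou2f3 expression against cecal burden, diet and sex. If burden differs and both diets follow a common line, we will report an association with protist abundance. A diet gap at overlapping burdens will justify work on fermentation or host signaling. Protist-free animals will show whether diet shifts the baseline.

Ileal protist qPCR will not be the burden measure, as it is prone to failed and variable readings. Cecal succinate will be descriptive only, since it may remain high under a diminished tuft response.

The rationale rests on limited co-infection evidence and may not extend to diet. We will check it by plotting expression against cecal and stool copies separately.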